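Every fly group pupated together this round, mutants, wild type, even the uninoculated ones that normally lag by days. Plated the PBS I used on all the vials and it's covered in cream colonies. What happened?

Your PBS was almost certainly contaminated, and it inoculated every vial, including the controls. Many bacteria and yeasts speed up larval development, so a shared contaminant would erase both the germ-free lag and any differences between groups. This round can't tell you anything about the mutants.

The likeliest source is your own inoculum, carried into the bottle on a pipette while washing or diluting cells. Next is an environmental bacterium or yeast picked up through repeated opening, followed by a bottle that was never properly autoclaved. Cream colonies could be any of these.

Streak the contaminant beside your wild type and look at a wet mount, where yeasts will be obvious as large budding cells. If it resembles your strain, test for your mutants' antibiotic markers or use strain-specific PCR. Replate the PBS alongside an unopened bottle from the same batch, and incubate an untouched plate to exclude bad agar. Growth from the unopened bottle alone with a clean agar control points to sterilization.

Before discarding the vials, plate food and homogenized pupae from the uninoculated group. Finding the same organism would largely settle it. Check which other experiments used that bottle, especially any freezer stocks or ongoing germ-free lines.

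For the repeat, restreak from stocks that predate the problem, use fresh food and newly dechorionated embryos, and divide freshly autoclaved PBS into single-use aliquots. Handle the uninoculated vials first, with filter tips and a separate aliquot for each strain. Plate 100 µL of the control PBS before and after setup on rich agar and your usual medium, so you can abandon a bad run within two or three days.

Include a few vials that get embryos but no PBS. If those also grow microbes, look at the embryo bleaching, rinse water and food. If the controls are verifiably sterile and still pupate early, check the recipe, because extra yeast can shrink the germ-free lag.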